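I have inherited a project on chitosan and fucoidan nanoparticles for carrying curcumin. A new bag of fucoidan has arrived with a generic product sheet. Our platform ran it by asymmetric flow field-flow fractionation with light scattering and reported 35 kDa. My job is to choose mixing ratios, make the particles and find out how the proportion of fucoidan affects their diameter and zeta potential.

My ratios assume that this bag supplies a sulfated polymer, and nothing yet shows that. Field-flow fractionation is as blind to identity as a size-exclusion column. Small molecules escape through its membrane, so the 35 kDa could describe a minor component. I need fucose and sulfate measured on the untouched powder.

I will start with infrared, looking for sulfate at 1210–1260 cm⁻¹, since even mannitol gives carbohydrate bands. Next I will heat 10 mg in 2 M trifluoroacetic acid for two hours at 120 °C, then dry, redissolve and filter it. Anion-exchange chromatography with pulsed amperometry, calibrated with fucose, glucose, mannitol and uronic acids, will give amounts per gram. An unhydrolyzed sample will show free sugars. Combustion analysis will give sulfates per sugar as 2.25 × (%S/%C), taking residues as six-carbon and all sulfur as bound sulfate.

If the results agree on abundant fucose and sulfate, I will formulate. If either is absent, I will reorder. If other components dominate, I will call it a mixture. Meanwhile, its label reads "sold as fucoidan, identity unverified."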